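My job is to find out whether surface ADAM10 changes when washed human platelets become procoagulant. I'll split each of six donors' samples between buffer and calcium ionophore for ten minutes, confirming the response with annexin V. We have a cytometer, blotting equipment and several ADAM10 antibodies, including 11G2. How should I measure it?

Donor variation is the obvious concern, but each donor supplies both conditions.

What bothers me more is that treatment remodels the surface on which my target sits. Binding assays see only uncovered sites, so altered surroundings can imitate altered amounts. One antibody underreads the lipid carrier ApoE when it bears sialic acids, possibly because those sugars get in the way. My treated platelets will expose phosphatidylserine, and I could mistake concealment for removal.

In apoptotic T cells, 11G2 staining practically disappears while ADAM10-dependent shedding grows, probably because that lipid draws the epitope toward the membrane. It can't compare abundance there on its own, and I suspect the same for platelets. I'll biotinylate equal numbers of intact platelets on ice, capture with streptavidin and blot denatured mature ADAM10, with no-biotin and cytosolic controls. I'll run 11G2 alongside. If its treated-to-control ratio falls far below the blot's, that will support masking, and I'll take abundance from the blot.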